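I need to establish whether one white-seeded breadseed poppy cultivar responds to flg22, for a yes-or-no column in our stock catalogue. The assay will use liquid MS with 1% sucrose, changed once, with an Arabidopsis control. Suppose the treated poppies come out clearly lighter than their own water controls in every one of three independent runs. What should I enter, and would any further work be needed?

The deciding detail is that the poppies themselves would show clear inhibition in every run. That is a positive result, and you can read it in the ordinary way.

Refreshed sucrose medium causes trouble when a poppy appears not to respond, or responds only now and then. Most responsive cultivars look insensitive in it even while Arabidopsis performs normally. Such negatives, along with apparent differences between cultivars, need retesting in sucrose-free medium that is never changed. The weakness, however, is that real responses get missed. It gives you no reason to discard a clear, repeatable one, and your catalogue does not ask you to rank cultivars.

For each run, calculate inhibition as 100 × (1 − mean treated weight / mean water-control weight). File those values with their variability, the peptide concentration and the medium, so that readers know the conditions they describe.

With the outcome you suppose, you need neither a second growth protocol nor a reactive oxygen test. Enter the cultivar as responsive.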